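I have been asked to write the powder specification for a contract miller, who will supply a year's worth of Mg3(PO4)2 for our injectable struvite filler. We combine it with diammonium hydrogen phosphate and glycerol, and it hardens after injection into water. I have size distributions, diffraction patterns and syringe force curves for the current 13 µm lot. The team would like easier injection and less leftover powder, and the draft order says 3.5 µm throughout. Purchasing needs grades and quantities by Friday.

Order two separate grades, about three parts near 13 µm to one part at 3–4 µm. That is what I will tell purchasing, subject to a pilot batch.

The draft could leave us with a year's supply that makes hardly any struvite. Our paste must take in all its water, and fines probably obstruct it by narrowing pores and forming an early skin, even on small deposits. Dittarmite, needing one crystal water, then displaces struvite, which needs six, and overall conversion does not improve. An entirely fine paste may also be harder to push. A quarter of fines should lower the force, probably because better packing frees glycerol for flow.

The evidence is limited to one recipe, so I want samples before we commit. I will compare coarse powder with blends at fixed salt content and powder-to-liquid ratio, record plateau force in our syringe, and quantify phases by Rietveld refinement after three and seven days in water. Fines cost struvite, so the final order gets the smallest share that handles acceptably.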